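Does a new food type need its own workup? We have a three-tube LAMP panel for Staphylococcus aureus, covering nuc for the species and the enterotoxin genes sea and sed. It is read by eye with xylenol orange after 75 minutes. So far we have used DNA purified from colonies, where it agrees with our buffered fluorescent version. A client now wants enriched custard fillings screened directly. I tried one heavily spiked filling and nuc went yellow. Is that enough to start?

No, because that shows only that one primer set works when its target is plentiful. Yellow requires enough amplification to drag the pH from roughly 8.5 to under 6.7. In a food extract, one set may produce DNA yet never get there, even though its neighbours work and it looks just as good on colony DNA.

What matters most is a dilution series in custard for every gene. Take filling that is free of your targets and inoculate replicate portions at tenfold intervals between 1 and 10,000 CFU, using strains that cover the panel. Put them through your usual enrichment and extraction.

Get three answers for each gene at each level: the tube colour, a gel of that very tube, and your buffered assay on the same extract. Keep opened tubes well away from where you prepare reactions. If an unchanged tube gives a ladder, the indicator is at fault. If only the buffered assay detects the target, the colour mix is probably amplifying less well. Mark any gene with a worse limit by colour, looking hardest at slow primer sets.

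For marked genes, try extending incubation to 90 minutes, and compare dye concentrations across 0.03–0.12 mM on weak positives, which too much dye can mask. The benefit of extra time is not established, so verify it in custard and check that your blanks stay negative after any adjustment.

Then test client samples alongside qPCR. Divide the qPCR positives that colour also caught by all qPCR positives, gene by gene, and attach a confidence interval. With few positives, "no significant difference" cannot show that the methods are equivalent.

For nuc-positive samples, send colour-negative results for marked or unchecked genes to buffered LAMP or qPCR, since a blank gel is weaker evidence. Otherwise write "not detected by colour, unconfirmed". Genes that keep pace with the reference in custard can skip this.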